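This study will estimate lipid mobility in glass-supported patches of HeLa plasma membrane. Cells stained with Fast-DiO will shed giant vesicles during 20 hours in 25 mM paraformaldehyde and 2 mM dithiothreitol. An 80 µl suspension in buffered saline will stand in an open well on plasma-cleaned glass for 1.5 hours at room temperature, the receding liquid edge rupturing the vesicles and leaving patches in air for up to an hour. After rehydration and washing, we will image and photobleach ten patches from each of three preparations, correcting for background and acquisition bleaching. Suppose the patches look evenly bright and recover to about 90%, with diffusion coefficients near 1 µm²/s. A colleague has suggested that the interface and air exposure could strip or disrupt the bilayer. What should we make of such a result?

Air exposure is a reasonable thing to question, because an unprotected supported bilayer can peel away or break up when an interface passes over it. To spoil this measurement, however, the damage would have to persist after rehydration, and the imaging and photobleaching both test for that. Stripped membrane would leave dark holes or missing patches, and collapsed material would give bright clumps. Fragments too small to resolve might look uniform, but dye could not travel between them, so a bleached spot would stay largely dark.

Recovery to about 90% requires that most of the dye can move through connected membrane over micrometres. Fast-DiO is very poorly soluble in water, so exchange through the washed buffer is not a plausible substitute for lateral diffusion. A coefficient near 1 µm²/s is also in the expected range for a cholesterol-rich, protein-containing membrane on glass. Small defects could remain, but they evidently would not be blocking long-range movement. Agreement across three preparations would make a few lucky survivors an unlikely explanation.

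We will therefore calculate a mean for each preparation and report the overall mean and spread of those three values. The result would show that the rehydrated patches are continuous, fluid membranes, with a lipid probe diffusion coefficient of about 1 µm²/s and a mobile fraction of about 90%, and that air exposure has not disrupted them enough to undermine that estimate.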